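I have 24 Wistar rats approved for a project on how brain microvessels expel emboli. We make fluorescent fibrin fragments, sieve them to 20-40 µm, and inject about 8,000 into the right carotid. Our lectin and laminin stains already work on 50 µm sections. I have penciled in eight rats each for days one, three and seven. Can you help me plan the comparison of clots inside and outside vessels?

All three groups could give you nothing to score. Multi-day persistence describes clots in mice and beads in rats, whereas small fibrin clots in rats can be undetectable anywhere in the sections by day one.

I would reallocate the animals as follows.

1. Use ten for a pilot, with two each at 0, 1, 3, 6 and 24 hours. Little rat evidence exists, so treat these times as provisional.
2. Include a modest, fixed number of contrasting polystyrene beads in every syringe. Too many cause occlusion and leakage. Drop any brain that nearly lacks them, because injections sometimes fail.
3. Confirm visible fibrin at time zero. Divide later clot-to-bead ratios by that group's ratio to estimate what remains, remembering that splitting inflates counts.
4. Assign the other rats to hours when enough fibrin survives. Classify each particle as luminal, outside the lumen but within laminin, or beyond laminin.

If the week-long process is your real interest, keep your calendar and inject 15-25 µm beads instead. Your conclusions will then concern non-degradable emboli.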